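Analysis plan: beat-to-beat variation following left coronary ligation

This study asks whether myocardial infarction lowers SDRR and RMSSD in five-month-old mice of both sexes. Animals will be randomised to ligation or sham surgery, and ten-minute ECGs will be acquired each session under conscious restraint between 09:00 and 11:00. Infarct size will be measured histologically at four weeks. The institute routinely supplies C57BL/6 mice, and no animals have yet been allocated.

A quick finding of “no difference” in C57BL/6 mice would wrongly suggest that autonomic control was spared. Their variability under restraint is too low to fall much further. We will instead enrol C57BL/6 × 129/Sv F1 hybrids, whose baseline is about three- to fourfold higher and is expected to decrease by roughly 60–80%.

Because reports conflict and the effect against shams is extrapolated, enrolment depends on a local pilot. Hybrids must exceed C57BL/6 severalfold under our morning protocol. That difference must also disappear ten minutes after intraperitoneal atropine (0.5 mg/kg) combined with propranolol (1 mg/kg).

Survivors needed per group will be approximated as 16 × (SD/difference)², for 80% power at a two-sided 5% level, using the pilot SD and a cautious 40% reduction. Anticipating about 50% mortality, we will ligate 2.5 males or two females per survivor.

Each index will be compared with shams across days 3, 7, 14 and 28 in a repeated-measures model. Day 1 is excluded for surgical and analgesic effects. Unchanged heart rate will not count as evidence of preserved autonomic tone.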